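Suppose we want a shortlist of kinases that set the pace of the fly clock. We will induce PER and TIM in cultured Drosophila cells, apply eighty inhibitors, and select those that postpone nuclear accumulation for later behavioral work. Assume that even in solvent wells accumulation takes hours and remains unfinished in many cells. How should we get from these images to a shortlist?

Nuclear signal requires transport, and PER/TIM transport requires importin α1. Each well's lag therefore combines any regulated wait with the time spent on import. In one slow S2 subline, which probably has little importin α1, adding it advances and increases entry, whereas extra importin α1 does not alter period in flies. It follows that a culture's lag need not measure clock pace. So first compare solvent wells co-transfected with constitutive, full-length importin α1 or equal empty vector. If they match, screen without importin. If entry improves, screen both ways and record each hit's sensitivity to importin dose before choosing kinases.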